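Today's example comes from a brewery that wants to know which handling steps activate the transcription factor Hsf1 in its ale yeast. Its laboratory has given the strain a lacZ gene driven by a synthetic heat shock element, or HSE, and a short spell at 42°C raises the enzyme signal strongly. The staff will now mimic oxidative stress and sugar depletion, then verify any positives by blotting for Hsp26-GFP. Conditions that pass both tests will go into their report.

That report could wrongly clear both conditions. Reporters that agree on heat can miss different stresses: HSE-lacZ may detect peroxide yet barely register glucose starvation, while tagged Hsp26 and Btn2 do the reverse. Demand agreement, and you lose both responses. So build both types, try each against every stress at several doses and times, and divide treated signal by matched mock signal. Use whichever responds reproducibly for that stress, and count one responder as a candidate. Evidence for this pattern is limited and laboratories disagree, so check it in your own yeast.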